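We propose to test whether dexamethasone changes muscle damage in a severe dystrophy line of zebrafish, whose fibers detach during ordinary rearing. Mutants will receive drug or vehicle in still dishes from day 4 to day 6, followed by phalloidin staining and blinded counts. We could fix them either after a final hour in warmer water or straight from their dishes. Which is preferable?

At first sight, this proposal judges strength under very little strain. Such tests can miss a weakness when everyday demand stays below the breaking point. That is probably why otherwise healthy larvae can look intact after dexamethasone, and why an hour of swimming at 39 °C is used to bring out detachment in them.

Your mutants, however, pass their breaking point in ordinary life. The vehicle group will already have damage to count, and the drug can move that count in either direction. Extra strain could push both groups toward severe damage and blur the comparison.

Take the second option. Keep the larvae at 28.5 °C, anesthetize them directly from treatment, and fix in 4% paraformaldehyde at 4 °C for at least 18 hours. Then count detached fibers per larva as planned.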